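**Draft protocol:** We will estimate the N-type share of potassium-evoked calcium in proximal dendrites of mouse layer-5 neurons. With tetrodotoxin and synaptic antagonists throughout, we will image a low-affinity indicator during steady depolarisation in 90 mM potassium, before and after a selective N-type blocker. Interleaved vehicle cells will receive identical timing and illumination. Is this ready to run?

**Comments:** Rundown is the obvious concern, but the vehicle cells account for it.

A before-and-after difference can also absorb changes in a process coupled to the drug's target. In these dendrites, N-type block can prolong action potentials through lost BK potassium current, admitting extra calcium. The evidence is mixed, so anyone evoking spikes should check their local shape.

That effect needs a spike to prolong, and you have none. Tetrodotoxin prevents firing, and the potassium concentration sets the voltage. Go ahead.

1. Record the control response.
2. Apply the blocker and repeat.
3. Calculate 1 − drug/control, allowing for vehicle drift.
4. Report this as the approximate N-type share during potassium depolarisation.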